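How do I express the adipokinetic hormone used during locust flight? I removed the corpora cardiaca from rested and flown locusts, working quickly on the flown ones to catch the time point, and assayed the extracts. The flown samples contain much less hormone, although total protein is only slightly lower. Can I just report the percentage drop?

First establish that every sample included intact glandular lobes, because that is where this hormone is stored. A hurried dissection can leave pieces behind, making flown animals look depleted. Protein comes from all the tissue you collected, so it cannot vouch for those lobes. A recovery marker has to share the hormone's location. Inspect glands before extraction, reject damaged ones on anatomy alone, and calculate 1 − (flown / rested) from the remainder. If yours were homogenized uninspected, give the amounts recovered, explain that unequal tissue loss could account for them, and leave out the percentage.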